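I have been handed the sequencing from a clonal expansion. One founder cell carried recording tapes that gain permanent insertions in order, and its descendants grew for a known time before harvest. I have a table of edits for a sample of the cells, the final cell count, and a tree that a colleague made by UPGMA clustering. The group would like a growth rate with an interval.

My first thought is to keep that tree and let a Bayesian editing model redo its branch lengths. But that can more than double the inferred growth. The suspected reason is that ancestors carry only the leading edits their descendants share, so misplaced cells force nearly blank ancestors and push divisions early.

So I need cells free to move. I'll infer topology and times together with SciPhy in BEAST 2, using per-tape rates, unequal insertion probabilities and the origin fixed at the culture duration T. A thousand cells means roughly two weeks, so I may subsample randomly.

If that is unaffordable, I'll build UPGMA from order-aware distances, multiply every branch by T/root height, and fit a birth-death-sampling model with those times frozen. That interval will omit tree uncertainty.

Either way, I'll estimate the sampling fraction, since imposing sampled/counted cells can bias growth, and run the fixed version for comparison. I'll report r = birth − death. Evidence for this ranking is thin, so I must check exp(rT) against our count and ln(2)/r against known doubling times.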